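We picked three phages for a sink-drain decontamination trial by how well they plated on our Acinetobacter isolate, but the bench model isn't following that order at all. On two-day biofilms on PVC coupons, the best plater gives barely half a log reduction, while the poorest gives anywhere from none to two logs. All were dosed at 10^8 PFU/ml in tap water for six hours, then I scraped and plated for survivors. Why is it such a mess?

Plating efficiency poorly predicts biofilm killing, which depends on penetrating matrix and infecting slow-growing cells, so the changed order may be real. The scatter is more likely technical, and I'd check these in order:

1. Biofilm growth and scraping vary. Compare six untreated coupons, and if they span over half a log, standardise rinsing and recover by vortexing and bath sonication.
2. Carried-over phage can kill during plating. Add phage to a control just before recovery. If counts fall, wash the cells cold or use ferrous ammonium sulphate, checking that it spares your isolate.
3. Chlorine or copper can inactivate phage. Titre at zero and six hours, and if it drops, try thiosulphate-treated water or SM buffer.

Then rank the phages, plus their mixture, over three independent coupon runs, including 24-hour regrowth.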